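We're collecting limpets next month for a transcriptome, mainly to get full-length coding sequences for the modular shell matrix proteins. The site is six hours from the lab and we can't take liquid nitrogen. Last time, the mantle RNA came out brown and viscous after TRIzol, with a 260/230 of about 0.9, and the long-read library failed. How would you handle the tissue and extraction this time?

I'd use RNAlater and add a high-salt precipitation and cleanup. The likeliest culprits are mucus polysaccharides and pigment, which inhibit reverse transcription, followed by DNA or guanidine carryover.

1. Dissect live animals on site, blot off mucus and keep the mantle edge, which expresses many shell genes. Put slices under 5 mm thick into ten volumes of RNAlater, chill overnight, then drain and store at −80 °C.
2. Homogenize 20 to 30 mg per mL of TRIzol. Clear at 12,000 g for ten minutes at 4 °C, then extract twice with chloroform.
3. Per mL of TRIzol, precipitate with 0.25 mL isopropanol and 0.25 mL of 0.8 M sodium citrate/1.2 M NaCl. Wash twice with 75% ethanol.
4. Treat with DNase. Persistent viscosity points to polysaccharide.
5. Reprecipitate in 2.5 M LiCl for an hour at −20 °C, spin and wash again.

Aim for a 260/230 near 2. Judge integrity from the trace, since molluscan 28S often splits on heating, and test long RT-PCR before making libraries. Better amplification after diluting the RNA suggests inhibitors. If color persists, use a PCR inhibitor removal column or extract spare tissue with CTAB/PVP.

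Also bring some limpets back alive, cool and damp, for fresh extraction. Size-select the cDNA so that long, repetitive transcripts aren't crowded out.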